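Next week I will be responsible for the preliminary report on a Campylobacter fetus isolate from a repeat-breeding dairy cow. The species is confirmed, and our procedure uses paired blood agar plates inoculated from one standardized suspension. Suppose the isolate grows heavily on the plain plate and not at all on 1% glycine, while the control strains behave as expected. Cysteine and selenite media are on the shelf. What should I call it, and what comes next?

These readings arise from giving the same suspension two chances to grow, with glycine as the only intended difference. The plain plate tells me that the cells are alive and that the medium and atmosphere suit them. The other tells me whether they tolerate 1% glycine.

I would need to be wary if there were colonies on both. Among mammalian isolates, venerealis, including biovar intermedius, can grow at 1%, although the evidence is sparse and the frequency unsettled. Growth alone would therefore not establish fetus. With only biochemistry available, I would then check a concentration series against genotyped strains on our agar, starting with the unproven rule of requiring growth above 1.1%.

My isolate, though, would already have stopped at 1%. That makes it presumptive venerealis under either rule, and stronger plates would add nothing. I can follow our normal procedure.

1. I will record the heavy growth without glycine and the control results, since these make the empty plate meaningful.
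2. I will subculture from the plain plate and preserve a pure stock.
3. I will test H2S production from cysteine and selenite reduction. Classical venerealis is negative in both, whereas intermedius is nearly always positive in both. If they disagree, I will leave the biovar open. Positive results would not independently confirm the subspecies, because fetus nearly always gives them too.
4. I will request genetic confirmation, as for any bovine reproductive isolate. ISCfe1 indicates venerealis, and within it tcyB separates intermedius, which has the gene, from classical strains, which lack it. The markers have occasional exceptions, so any conflict goes to genome phylogeny.
5. I will alert the submitting veterinarian and follow our procedure for a suspected notifiable infection.

On those readings, I will use the standard interpretation and issue the preliminary report as presumptive C. fetus subsp. venerealis.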